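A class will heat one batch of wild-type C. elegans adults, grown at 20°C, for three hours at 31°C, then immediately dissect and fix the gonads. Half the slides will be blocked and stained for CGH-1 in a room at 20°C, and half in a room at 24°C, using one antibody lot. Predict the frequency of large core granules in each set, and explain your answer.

The two sets experience different conditions before a common measurement. In living material, such differences can leave lasting physiological effects. Cereal leaves gathered after weeks of frost, for example, reveal hardiness better in a freezing test than freshly hardened leaves do. In worms, growing up at 24°C nearly abolishes large heat-induced core granules while sparing those in oocytes.

Such an effect needs living tissue. Here, 24°C is encountered only after fixation, when the gonads can neither acclimate nor dismantle their granules.

The class should therefore stain in both rooms as planned. Both sets should show large core granules in roughly 90% of animals, as usual for worms raised at 20°C.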